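Two sharp peaks, half a cycle apart, can appear in a thalamic neuron's firing when alternating current is applied to the cerebellum. The usual locking score averages them as arrows pointing in opposite directions, and returns almost zero. A histogram shows the response at once.

Questionnaires can be just as deceptive. When a visible real hand and a rubber one are brushed together, both can feel owned and touched. A wrong-sided rubber hand lowers ownership but largely spares touch, so a combined rating understates the effect. Both measures merge things that respond differently.

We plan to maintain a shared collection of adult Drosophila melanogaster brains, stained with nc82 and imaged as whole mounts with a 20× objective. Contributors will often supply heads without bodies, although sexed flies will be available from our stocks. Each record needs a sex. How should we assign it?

It is tempting to divide the brain into named compartments and compare their sizes, but these also merge unlike parts. The strongly male-enlarged regions correspond to ownership, and the unchanged tissue sharing their compartments corresponds to touch. This is mainly dilution rather than cancellation, but the lesson of the histogram applies: look before summing. Otherwise the protocerebrum seems uninformative, and we settle for the less reliable glomeruli.

These regions are plainly visible without registration, and informed observers can sex good preparations with essentially 100% accuracy.

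1. Stain for two to three days at 4°C in each antibody.
2. Learn the features on known males and females at matching depths.
3. Inspect first the ring around the mushroom body peduncle, the arch above the central complex and their lateral junction. All are larger in males.
4. Check the pars intercerebralis, and use DA1 only as support.
5. Test yourself blind on fresh, sexed brains. If errors are more than occasional, check landmarks, dorsal damage and antibody penetration.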